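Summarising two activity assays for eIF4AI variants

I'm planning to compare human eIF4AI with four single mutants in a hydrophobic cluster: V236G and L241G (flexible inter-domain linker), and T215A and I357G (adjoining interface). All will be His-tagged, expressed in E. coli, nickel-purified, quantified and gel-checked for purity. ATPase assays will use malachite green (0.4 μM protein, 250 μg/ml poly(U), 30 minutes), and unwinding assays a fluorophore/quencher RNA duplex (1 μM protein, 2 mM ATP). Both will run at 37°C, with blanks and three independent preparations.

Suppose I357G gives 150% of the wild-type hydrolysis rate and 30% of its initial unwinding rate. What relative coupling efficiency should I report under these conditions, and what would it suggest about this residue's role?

Relative coupling is the normalised unwinding rate divided by the normalised hydrolysis rate, provided the 30-minute endpoint measures a true rate. At roughly one to three turnovers per minute, 0.4 μM eIF4AI would release 12 to 36 μM phosphate, and I357G 18 to 54 μM. Assuming millimolar ATP in this assay too, only a few percent is consumed, so depletion and ADP accumulation should matter little. The higher values may need dilution to fit the malachite green standard curve, but saturation would understate the uncoupling.

Replacing a hydrophobic residue with glycine could also cause misfolding. However, explaining the unwinding loss through 70% inactive protein would require the remainder to hydrolyse ATP five times faster than wild type. An inactive fraction lowers both activities and largely cancels from the ratio, while retained RNA-stimulated hydrolysis requires both domains to be folded.

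The value to report is 0.30/1.50 = 0.20, or 20% of wild-type coupling efficiency. Because the assays use different RNAs and protein concentrations, this is a relative index and does not count ATP molecules per duplex. The fivefold reduction suggests that I357 helps couple hydrolysis to strand separation, plausibly through linker and interface contacts that limit unproductive cycles.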